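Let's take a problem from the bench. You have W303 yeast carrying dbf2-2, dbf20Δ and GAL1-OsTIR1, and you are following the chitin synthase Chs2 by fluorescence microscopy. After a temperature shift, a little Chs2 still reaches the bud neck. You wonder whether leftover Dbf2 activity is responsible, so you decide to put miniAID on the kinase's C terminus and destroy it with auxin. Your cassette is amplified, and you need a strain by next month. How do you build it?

A hasty result would mistake a surviving colony for the intended strain, when it is probably mistargeted or suppressed. Remember, this weakened kinase has no backup. The tag alone kills these cells, without auxin or galactose, and one miniAID repeat is as lethal as three. So first introduce dominant CDC14-TAB6-1, which loosens Cdc14's nucleolar anchoring and partly bypasses the need for Dbf2. Then add 3×miniAID at 25°C. Those cells grow, yet galactose plus auxin still stops proliferation. Keep the bypass in every control, because it changes mitotic exit too.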